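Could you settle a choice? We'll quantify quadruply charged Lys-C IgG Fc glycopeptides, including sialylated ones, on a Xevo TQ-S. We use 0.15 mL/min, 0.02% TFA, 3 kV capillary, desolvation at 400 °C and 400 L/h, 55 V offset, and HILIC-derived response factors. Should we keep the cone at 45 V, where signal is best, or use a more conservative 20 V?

Unequal response among glycoforms is the usual objection, but your factors cover it.

You are, however, treating fragile molecules before counting them, and a treatment can remove more than intended. A venom enzyme preparation used to clip a lipid's fatty acid can also take off its phosphate, probably through a contaminant. In electrospray, the corresponding loss is sialic acid, which inflates the smaller glycoforms.

That requires a sufficiently harsh source. On this instrument, harshness can come from desolvation heat, gas flow and, to a lesser degree, capillary voltage, even when a cone ramp is flat. Your three settings already lie where fragmentation is negligible for this analyte, solvent and flow. Dropping the cone would sacrifice signal with nothing to gain, so keep 45 V and run the method as written.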